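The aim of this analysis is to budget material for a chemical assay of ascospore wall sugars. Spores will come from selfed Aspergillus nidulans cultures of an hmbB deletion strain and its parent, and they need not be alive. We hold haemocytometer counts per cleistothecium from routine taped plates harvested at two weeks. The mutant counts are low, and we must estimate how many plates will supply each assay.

These counts arise from genotype, aeration and age together. The mutant stays nearly barren on taped or ordinary unsealed plates, so existing counts cannot establish attainable yield. We will recount using 40–45 mL of complete medium per 9 cm dish, incubated unsealed in darkness at 37 °C. Normal-sized cleistothecia will be collected from colony perimeters at four and six weeks, as spores accumulate but lose viability. Harvest per plate will equal their number multiplied by their mean spore count. Because supporting evidence is sparse, both conventional setups will run alongside.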